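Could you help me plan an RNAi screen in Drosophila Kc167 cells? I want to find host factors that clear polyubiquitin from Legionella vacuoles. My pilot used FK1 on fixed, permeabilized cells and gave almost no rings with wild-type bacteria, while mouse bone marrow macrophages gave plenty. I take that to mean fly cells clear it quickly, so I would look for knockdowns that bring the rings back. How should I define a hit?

First establish that you can distinguish wild-type from translocation-defective dotA vacuoles in intact Kc167 cells. FK1 stains the cytosol as well, so a knockdown that merely dims the background could look like a hit.

Run both strains beside your macrophages with matched, unsaturated exposures. Intact staining generally works in those macrophages and U937 cells, at around 55–80% positive. Experience with masking in U937 is mixed, and the evidence in Kc167 is very thin, so let your controls decide. If they separate, screen intact cells.

If glowing cytosol swamps the positive control, record recruitment as not reliably assessable and isolate vacuoles from both hosts. Homogenize gently in cold, isotonic buffer without detergent, adding protease inhibitors and N-ethylmaleimide to preserve ubiquitin chains. Clear nuclei with a slow spin, centrifuge the supernatant onto coated coverslips, then fix and stain. Identify at least 100 vacuoles per replicate by membrane marker and set the cutoff from dotA. Handling should leave macrophage rates similar and dotA negative.

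Define hits against that baseline. If most untreated fly vacuoles prove positive, redesign the screen.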